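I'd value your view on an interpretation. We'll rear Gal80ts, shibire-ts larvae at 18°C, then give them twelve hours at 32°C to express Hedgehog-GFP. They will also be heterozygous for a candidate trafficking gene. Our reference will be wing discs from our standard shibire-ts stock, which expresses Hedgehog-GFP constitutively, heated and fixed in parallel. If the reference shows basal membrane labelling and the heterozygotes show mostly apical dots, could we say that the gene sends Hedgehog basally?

Your two groups differ in how long they have been making the protein, as well as in the gene. Whenever clearance is halted, the resulting picture can depend on what was in stock at that moment. Material laid down earlier may move, and a heavier load may collect at sites that a light one doesn't.

Here the reference begins with an established gradient, and the heterozygotes begin with next to nothing. The contrast you describe is therefore expected even if the gene does nothing, and you could spend months pursuing a sorting defect that doesn't exist.

Expression history alone changes where Hedgehog appears after a Dynamin block. Made constitutively, it accumulates on basal membranes, probably through redistribution of old protein or greater dose. Induced together with the block, it forms apically biased puncta and no basal layer. The constitutive stock thus can't tell you where new protein normally belongs.

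Use siblings that carry Gal80ts and shibire-ts but two normal copies of your gene, and give them the same twelve-hour shift. Include uninduced discs to check for leakiness. Image both groups through their entire depth and lumen at about 0.5 µm intervals, and pursue only differences that survive this matched comparison.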